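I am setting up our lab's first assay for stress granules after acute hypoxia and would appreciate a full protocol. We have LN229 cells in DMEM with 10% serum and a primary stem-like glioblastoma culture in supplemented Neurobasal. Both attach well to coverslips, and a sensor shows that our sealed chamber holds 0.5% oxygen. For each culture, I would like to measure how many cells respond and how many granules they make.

Granule counts arise when stressed cells stall translation and gather RNA and proteins into cytoplasmic foci. Whether hypoxia triggers this depends on the medium, because sodium pyruvate can prevent it. Many DMEM formulations contain 1 mM and Neurobasal has about 0.23 mM, so both cultures could give false negatives in their usual media. Neither degassing nor antioxidant-free B27 removes pyruvate.

1. Grow the cells normally, and order high-glucose DMEM with glutamine and without sodium pyruvate. Check the formulation sheet.
2. About an hour before exposure, rinse and change to this medium. This is the step that matters most. Keep 10% serum for LN229, and leave the stem-like cells serum-free. Add any drug or vehicle now, and handle normoxic controls identically.
3. Just before loading, take off half the medium to reduce dissolved oxygen.
4. Flush for ten minutes to reach less than 1% oxygen. Nitrogen works, but including 5% CO2 protects pH.
5. Start with one hour in total for the primary cells. Give LN229 two hours, with another flush halfway.
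6. Have fixative ready and use it immediately, as 15–30 minutes of reoxygenation dissolves granules. To follow recovery, fix extra coverslips at intervals over two hours.
7. Stain for TIAR and G3BP2. Count double-positive cytoplasmic foci over about ten fields and at least 100 cells per condition, in triplicate. Report the percentage of cells with granules and the number per positive cell.

Pilot each culture in growth medium, pyruvate-free medium, and pyruvate-free medium supplemented with 1 mM pyruvate, all with and without hypoxia. The third medium separates pyruvate's effect from supplement withdrawal. Choose the shortest exposure that gives a clear response while normoxic cells stay negative. Arsenite checks your antibodies but cannot replace this pilot.

Support for the effect is limited and may not extend to chronic hypoxia, so titrate pyruvate in your own cells. If behavior in growth medium also interests you, retain that condition and state its pyruvate content.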